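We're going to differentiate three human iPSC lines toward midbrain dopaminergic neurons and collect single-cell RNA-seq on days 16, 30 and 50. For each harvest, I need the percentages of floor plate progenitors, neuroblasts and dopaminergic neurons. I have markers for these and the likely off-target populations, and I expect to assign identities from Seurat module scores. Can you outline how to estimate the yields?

Module scores are made by averaging a cell's marker expression and subtracting the expression of controls drawn from the same expression bins. The results look comparable, yet in neuronal differentiation certain signatures score high whatever the cell's identity. Choosing the maximum can therefore inflate one population's yield at the expense of its relatives. Poorly matched controls cause this in blood cells, but the explanation in neurons is still unsettled.

Adjusted Neighborhood Scoring (ANS) labels differentiating neuronal cultures more accurately. Combine normalized data from every line and harvest, and score all your signatures, including the off-target ones, in a single run. Use 100 controls per marker. ANS picks them to match that marker's average expression and discards markers among the 50 most expressed genes. Review your lists too, since genes expressed throughout maturation will separate stages poorly under any method.

Assign each cell to its top ANS signature, then split the data by line and day. Report each yield as the percentage of that harvest's retained cells carrying the label.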